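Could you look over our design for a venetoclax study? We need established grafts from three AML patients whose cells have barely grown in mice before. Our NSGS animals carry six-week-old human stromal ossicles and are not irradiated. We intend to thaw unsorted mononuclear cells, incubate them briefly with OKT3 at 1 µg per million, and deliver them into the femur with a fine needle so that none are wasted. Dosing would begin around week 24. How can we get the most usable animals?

Switch to the tail vein. After injection into bone or ossicles, that OKT3 treatment can leave T cells that cause graft-versus-host disease before slow leukemia establishes. Intravenous delivery controls them better, and colonizes ossicles about as well as direct injection, even without irradiation. Keep your 15–30 minute incubation, skip washing, and give 0.4–1.0 million cells per mouse. If femoral delivery is essential, physically remove T cells first. Evidence is limited and results differ among laboratories, so check your own animals through regular weighing and monthly blood stains for human CD3 alongside myeloid markers.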